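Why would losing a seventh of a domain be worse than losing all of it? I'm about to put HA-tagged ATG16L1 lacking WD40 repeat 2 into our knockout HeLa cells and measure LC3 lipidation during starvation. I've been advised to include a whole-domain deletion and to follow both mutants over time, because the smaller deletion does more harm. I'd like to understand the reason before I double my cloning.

The mechanism is unsettled. In reconstituted HeLa knockouts, removing one repeat essentially abolishes canonical LC3 lipidation. Removing the domain permits it, although induced autophagy starts hours late and basal protein turnover drops to about the knockout level.

The repeats fold into one closed propeller, so an incomplete one may misfold or obstruct FIP200 binding. The repeat 2 mutant keeps its FIP200 site yet shows no detectable binding, though the evidence for that is thin. The whole-domain delay may come from weaker FIP200 and WIPI2 binding, or from expression level.

The same controls serve whatever the cause. Make stable lines of both mutants and full-length protein, and keep parental and knockout cells. Results differ between labs, so check yours by blotting ATG16L1 and LC3-II after 0, 1 and 6 hours of starvation, with and without bafilomycin. Extend the series to 12 hours, and compare basal turnover by azidohomoalanine pulse-chase.

Expect repeat 2 to fail and the whole-domain line to respond late. With that result, report the defect without calling repeat 2 required for lipidation.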